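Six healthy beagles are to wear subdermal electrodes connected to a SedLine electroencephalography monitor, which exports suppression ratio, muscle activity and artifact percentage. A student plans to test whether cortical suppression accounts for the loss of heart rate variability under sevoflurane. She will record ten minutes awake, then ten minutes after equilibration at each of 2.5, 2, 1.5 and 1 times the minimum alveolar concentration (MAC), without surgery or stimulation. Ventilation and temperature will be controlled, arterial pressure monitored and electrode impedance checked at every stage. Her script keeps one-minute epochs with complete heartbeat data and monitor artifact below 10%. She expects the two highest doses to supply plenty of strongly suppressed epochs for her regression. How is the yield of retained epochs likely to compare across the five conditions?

I need each minute to pass two gates, complete heartbeat data and artifact below 10%. Awake dogs move, blink and pant, so I expect losses at both. At 1 MAC without stimulation most of that should stop, and 1.5 MAC should be quiet too. It is tempting to extend the trend and give the deepest stages nearly all of their 60 possible epochs each.

What could interrupt that? Impedance checks cover poor contact, and controlled ventilation and temperature largely remove laboured breathing and shivering. Hypotension could cut the 2.5 MAC stage short, but pressure is monitored, and low pressure alone doesn't erase electrical heartbeats.

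Next I consider what the cortex sends to the electrodes. Deep sevoflurane produces suppression, but it can also produce abrupt, high-amplitude epileptiform spikes, sometimes with myoclonic twitches, even without stimulation. Those pass into an algorithm designed for humans, which may label them as artifact. Nearly flat stretches also make cardiac pickup more prominent. Good impedance prevents none of this, and just six flagged seconds lose the whole minute. So real drug effects could be discarded precisely where she expects her best data. I can't tell how often from the design, but I can't dismiss it.

That would matter beyond sample size. The surviving deep epochs would be a selected subset, perhaps from only a few dogs, and could distort the relation between suppression and heart rate variability.

My expectation is therefore an inverted U, with yield poor awake, best at 1 to 1.5 MAC, and lower again at 2 and 2.5 MAC, though the size of that second drop is uncertain. Before relying on the filter, she should save the raw electroencephalogram from the first dog and inspect the rejected high-dose minutes alongside muscle activity, to see whether the script is discarding real suppression and spikes.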